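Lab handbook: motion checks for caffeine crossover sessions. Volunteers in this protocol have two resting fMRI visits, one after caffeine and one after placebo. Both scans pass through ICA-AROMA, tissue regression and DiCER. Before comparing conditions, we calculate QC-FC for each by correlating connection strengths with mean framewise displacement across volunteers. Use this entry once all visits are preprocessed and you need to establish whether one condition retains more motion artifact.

1. Process every scan about ten times from ICA onward, using different seeds. ICA's randomness persists in group results, and pairing visits cannot cancel it, because each scan is decomposed separately.
2. Refit tissue and DiCER regressors every time, because DiCER amplifies upstream differences.
3. Calculate both conditions' QC-FC summaries and their difference within each repetition, since pooling connectivity hides the variation.
4. Report means and ranges, because a difference that switches sign is run-dependent. The spread in crossover designs is not established, so use your own.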